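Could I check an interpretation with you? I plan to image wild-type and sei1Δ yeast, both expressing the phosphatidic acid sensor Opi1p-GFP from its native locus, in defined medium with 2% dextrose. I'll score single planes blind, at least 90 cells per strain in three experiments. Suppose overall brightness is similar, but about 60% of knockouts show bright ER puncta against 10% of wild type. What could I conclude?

Let's imagine we reported local phosphatidic acid enrichment and were wrong, despite matched brightness and blind scoring. What could have slipped past us?

We might blame GFP, since some variants weakly dimerize. But both strains carry the same fusion at native expression and similar brightness. The tag would have to generate a sixfold difference on its own, which is unlikely. At most, it might accentuate recruitment that the deletion had already caused.

The less visible step is going from Opi1p position to lipid composition. Opi1p also binds the ER protein Scs2p, and its lipid-binding helix is sensitive to membrane packing. Seipin mutants have tangled ER around abnormal droplets, so a spot could reflect extra membrane or altered binding sites. Extra membrane alone would require a general ER marker to brighten about as much as Opi1p does, which is more plausible for faint patches than for intense foci. Altered packing could contribute, and so limits how firmly we name the lipid, but the redistribution would still be real.

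We could conclude that losing Sei1p makes focal Opi1p accumulation at the ER much more common, consistent with local phosphatidic acid enrichment, probably near ER–droplet junctions. We couldn't conclude that total phosphatidic acid has risen or stayed constant, because overall brightness reports the amount of sensor. To make the lipid claim firm, we would show enrichment over an ER marker and loss of puncta with an Opi1p mutant defective in phosphatidic acid binding.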